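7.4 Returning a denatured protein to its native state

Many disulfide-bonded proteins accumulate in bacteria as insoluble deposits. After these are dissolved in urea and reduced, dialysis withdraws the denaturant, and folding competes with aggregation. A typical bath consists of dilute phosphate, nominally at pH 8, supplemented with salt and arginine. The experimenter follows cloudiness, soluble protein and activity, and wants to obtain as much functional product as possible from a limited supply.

Supplied as the free base at 20–50 mM, arginine raises 20 mM phosphate to approximately pH 10–10.5. This alkalinity can account for some of its protection, which routine neutralisation would then abolish. The phosphate should therefore be adjusted first, and the arginine added without further correction.

Because the supporting evidence is slight, small samples are dialysed against both this solution and a portion returned to pH 8. Total activity, measured at a shared pH, determines which receives the batch. Alkaline exposure should be cold and brief, and is unsuitable for proteins that are alkali-labile or isoelectric near pH 10.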